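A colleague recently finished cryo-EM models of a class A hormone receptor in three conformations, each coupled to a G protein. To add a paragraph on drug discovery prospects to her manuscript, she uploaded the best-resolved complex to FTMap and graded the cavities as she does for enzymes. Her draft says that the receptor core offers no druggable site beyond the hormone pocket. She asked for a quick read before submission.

Probe clusters are a limited pool for which all the cavities in a model compete, and a real allosteric site inside a GPCR often receives a small share. A main hot spot of 7 to 13 clusters is compatible with potent binding. The enzyme criterion of 16 therefore cannot support her conclusion, and obtaining the coordinates by cryo-EM does nothing to remove the competition. She should ask where each pocket ranks within its own model.

First, she should delete the G protein and everything else outside the seven-helix domain, then complete any side chains truncated for weak density. Otherwise, probes are spent on subunit interfaces and false cavities.

Next, all three conformations, plus any deposited structures, should go through both FTMap and FTSite. The former orders individual hot spots by cluster count. The latter merges neighbors and orders sites by contacts with the protein, so each can catch what the other overlooks. A top-three place from either program in any model earns a place on the shortlist. In FTMap, that means hot spots 0 through 2.

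For pockets left over, she should total the hot spots sharing a cavity, with centers roughly 5 Å apart or less, and keep those that then reach the top three. This rescue has only case-by-case support. Superimposed hormone and lipid coordinates will show which leaders are simply orthosteric or lipid sites. Counts can prioritize the rest, but no smaller minimum has been validated.

Experience comes mostly from crystals with modulators bound, so her models may reveal less. She should test related receptors with known modulators stripped out, accept hot spots within 5 Å of the ligand as hits, and extend the rank limit if sites are missed.

The revised paragraph should propose candidates, acknowledge that the false-positive rate is unmeasured, and leave membrane-facing sites open, since neither program is parameterized for them.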